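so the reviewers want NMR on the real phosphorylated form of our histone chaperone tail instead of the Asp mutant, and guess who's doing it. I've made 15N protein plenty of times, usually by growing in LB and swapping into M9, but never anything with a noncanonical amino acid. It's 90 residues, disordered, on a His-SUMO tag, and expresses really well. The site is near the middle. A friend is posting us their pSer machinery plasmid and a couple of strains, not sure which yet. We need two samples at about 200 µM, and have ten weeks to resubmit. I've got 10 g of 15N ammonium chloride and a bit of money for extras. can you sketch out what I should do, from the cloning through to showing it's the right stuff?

Use BL21(DE3) ΔserB if available, since RF1-free strains such as B95 misincorporate more, especially after a high-density medium swap.

1. In weeks 1 and 2, clone SUMO-tail with TAG at the site, TAA as the stop, and the His tag moved to the C-terminus to exclude truncations. Check plasmid compatibility, and make matching wild type.

2. By week 4, test 50 mL cultures by Phos-tag. ΔserB cells need serine, so buy 15N algal hydrolysate and add 2 g/L to M9.

3. Grow 2 L in buffered rich medium to OD 3, swap into supplemented M9 (1 g/L 15NH4Cl), and induce overnight at 18°C. If you only get B95, buy complete 15N medium instead, grow directly in it, and induce at OD 0.6 to 0.8 at 37°C, piloting unlabelled first. You need about 1 mg per 500 µL sample.

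4. Purify by nickel with phosphatase inhibitors, Ulp1 cleavage and anion exchange.

5. By week 8, confirm +80 Da against labelled wild type, a phosphatase-reversible Phos-tag shift and a downfield pSer amide.

If trials fail, phosphorylate wild type with a suitable kinase.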